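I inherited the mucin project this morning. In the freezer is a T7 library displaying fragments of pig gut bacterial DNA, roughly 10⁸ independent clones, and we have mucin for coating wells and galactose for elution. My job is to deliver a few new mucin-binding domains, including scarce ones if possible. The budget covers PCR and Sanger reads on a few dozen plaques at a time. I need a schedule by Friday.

My first instinct is to pan three times and pick while the pool is still diverse. But would I see anything? On a glycan surface, I may net only 15-fold per round once regrowth is counted, even with several displayed copies per phage. Multiplying 10⁻⁸ by 15³ gives about 3 × 10⁻⁵. With 36 plaques, my chance of meeting that clone is 1−(1−f)³⁶, or about 0.1%. I would be preserving diversity that I cannot sample.

I should work backward from a pickable 10%, which means odds of 1/9. The number of rounds is log[(1/9)/10⁻⁸]/log(enrichment), giving six at 15-fold and about seven at 10-fold. I will put eight on the calendar.

Those rates have little evidence behind them, so I will also follow a known lectin phage diluted into empty phage, down to 10⁻⁸, and revise the schedule from its rise.

I will keep each lysate and watch for repeated PCR band sizes, then confirm them by sequencing and protein binding assays. I may finish with only a handful of domains, and no schedule will recover one that its rivals outrun.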